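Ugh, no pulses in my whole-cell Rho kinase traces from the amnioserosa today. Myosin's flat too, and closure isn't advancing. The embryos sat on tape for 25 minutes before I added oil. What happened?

They most likely dried out. For dechorionated embryos, 25 minutes in air is far too long, and stalled closure with flat myosin points to unhealthy tissue. Wrinkled or flaccid embryos would confirm it, and oil won't revive them.

- Stage a fresh batch on moist agar, then cover with halocarbon oil within a minute or two of transfer to tape.
- If plump embryos also stall, suspect hypoxia or compression. Use minimal oil, spacers and a gas-permeable membrane.
- Check for myosin pulses for five minutes before committing, ideally at stage 13 or early 14, since pulsing fades later.

Once myosin is pulsing again, measure Rho kinase in the medioapical region, because whole-cell averages can hide its pulses even in healthy embryos.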